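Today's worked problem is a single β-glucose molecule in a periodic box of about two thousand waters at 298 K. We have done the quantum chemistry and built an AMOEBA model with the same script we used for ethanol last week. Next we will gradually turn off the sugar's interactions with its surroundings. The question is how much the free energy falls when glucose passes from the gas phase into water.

A sugar's hydration free energy collects contributions from every hydroxyl, so small errors add up. Our ethanol script shrinks hydroxyl oxygen quadrupoles to 0.7, blunting the lone pairs. Small alcohols benefit, but glucose loses roughly 1 kcal/mol of favorable hydration per hydroxyl, and it has five. So divide every component of those quadrupoles by 0.7 before you run. You should then land near the usual experimental figure of −25.5 kcal/mol, which is itself uncertain. The price is that diffusion in syrups, already too slow, gets slower. Reserve this choice for dilute solutions.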